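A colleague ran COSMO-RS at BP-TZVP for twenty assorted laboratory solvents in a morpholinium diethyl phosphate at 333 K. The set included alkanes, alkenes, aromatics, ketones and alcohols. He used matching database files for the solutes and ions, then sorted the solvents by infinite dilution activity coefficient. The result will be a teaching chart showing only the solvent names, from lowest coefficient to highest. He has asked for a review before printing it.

Keep the BP-TZVP calculation and go ahead with the chart. It displays only the order of a chemically varied set, and the usual levels all reproduce such an order well.

The choice of level becomes important when somebody uses the size of γ∞, for example to calculate a solubility. For hydrocarbons in diethyl phosphate liquids, the low-cost BP-SVP-AM1 is typically closest while remaining low, BP-TZVP is further below, and BP-TZVPD-FINE can exceed alkane values by an order of magnitude. FINE does best with alcohols, ketones and ethers. A numerical table would therefore call for comparing all three, family by family.

No magnitude reaches this chart, so repeating the work would gain little. Even the factor of two that converts separate ions to an ion-pair basis leaves every position unchanged.

Agreement with experiment varies among laboratories, so he should spot-check the order against any available measurements for this anion. The caption should say that the order is predicted for 333 K and that close neighbors may change places.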